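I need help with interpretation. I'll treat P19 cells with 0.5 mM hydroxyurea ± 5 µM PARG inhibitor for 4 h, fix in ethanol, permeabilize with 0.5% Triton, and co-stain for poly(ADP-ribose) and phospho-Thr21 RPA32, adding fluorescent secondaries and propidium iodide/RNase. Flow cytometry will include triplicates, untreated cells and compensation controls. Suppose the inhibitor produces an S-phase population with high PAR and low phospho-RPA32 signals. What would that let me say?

The obvious reading is that blocking PARG lets PAR accumulate in replication-stressed cells, and that those cells have less RPA32 phosphorylated at Thr21. The relevant comparison is with hydroxyurea alone in the same DNA-content gate, where phospho-RPA32 should be clearly above untreated levels.

Could antibodies piled onto PAR simply hide the phospho-RPA32 epitope? An antibody spans roughly 10–15 nm, so most of the phosphorylated RPA would have to sit tightly within antibody-coated polymer. RPA coats extended stretches of single-stranded DNA, whereas much of the PAR is attached to PARP1 and surrounding chromatin proteins. Both primaries are also present together in permeabilized cells, so neither gets a head start. Some local hindrance is possible, but it is unlikely to turn a whole population from bright to dim.

The straightforward reading therefore holds. You can say that, under hydroxyurea, PARG inhibition produces an S-phase subpopulation in which high PAR accompanies reduced RPA32 Thr21 phosphorylation. Report its percentage and median phospho-RPA32 intensity across the triplicates.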